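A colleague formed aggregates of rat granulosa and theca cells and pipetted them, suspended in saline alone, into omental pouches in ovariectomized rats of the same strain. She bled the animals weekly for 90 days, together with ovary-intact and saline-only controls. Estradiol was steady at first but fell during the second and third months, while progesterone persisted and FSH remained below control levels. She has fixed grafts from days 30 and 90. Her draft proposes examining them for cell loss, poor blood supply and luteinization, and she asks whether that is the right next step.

Serum hormone curves like these reflect how many grafted cells survive, how well they are supplied, and which steroids they are making. When the cells sit inside coated calcium alginate, the material is a further influence. Estradiol alone can then decline from roughly day 40-60, possibly because the gel calcifies, and the gel deserves attention before luteinization. That behavior differs among labs, so users of such capsules should check it with weekly measurements.

Her aggregates went in with saline alone. There is no gel to change and no crosslinker to replace, so her proposed investigation is the right one. She should proceed as follows.

First, confirm the fall by checking assay controls and running some stored early and late sera together. Plot each rat separately against the saline-only and intact groups, since a few failed grafts can pull down a mean.

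Second, estimate surviving graft volume from regularly spaced sections at both time points, and add a cell death stain. A smaller graft can produce less estradiol even if its remaining cells look healthy.

Third, stain for vessels with an endothelial marker such as CD31, and look for necrotic centers. Damage concentrated far from vessels would suggest inadequate oxygen.

Fourth, assess luteinization. Look for enlarged cells with abundant, vacuolated cytoplasm, and compare aromatase staining between early and late grafts. Rising progesterone would strengthen this interpretation, but its mere persistence does not establish it.

Finally, relate each animal's histology to its own hormone curve, scoring the slides without knowing the serum values. Low FSH does not contradict the estradiol result, because other graft products, including inhibin, can restrain it.

She can go ahead with the tissue she has and report whichever explanation it supports, allowing that more than one may contribute.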